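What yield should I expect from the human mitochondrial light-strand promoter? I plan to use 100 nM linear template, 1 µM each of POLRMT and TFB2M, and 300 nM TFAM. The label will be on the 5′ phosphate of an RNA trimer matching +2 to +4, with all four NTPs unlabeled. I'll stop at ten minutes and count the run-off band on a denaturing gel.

Best answer: You will see only the RNA that starts from your primer, so your yield depends on how readily the enzyme accepts it. With primers this short, a perfect match to the template doesn't guarantee acceptance, and a poorly used primer looks just like a weak promoter.

Activated LSP can give about 5–10 transcripts per template, but expect less from your design, by an amount that isn't established. The transcript begins with three identical bases, and your trimer ends on the first different one. That looks like a good anchor, yet it primes poorly, for unknown reasons.

Use the 5′-phosphorylated trimer matching +1 to +3. Although it is a homopolymer, it is extended efficiently and specifically. Don't substitute the dinucleotide, which slips and can form a dead-end product. Titrate the new primer until yield plateaus, keeping it in excess over product, and confirm the run-off length. With that trimer, roughly 0.5–1 µM RNA is a reasonable expectation.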